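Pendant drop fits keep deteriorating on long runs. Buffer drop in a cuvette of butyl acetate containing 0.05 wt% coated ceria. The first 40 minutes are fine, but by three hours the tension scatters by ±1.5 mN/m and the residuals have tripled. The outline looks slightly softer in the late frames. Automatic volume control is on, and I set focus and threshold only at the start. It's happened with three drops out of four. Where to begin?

Begin with the images, since a softer outline suggests an optical problem. My best bet is ceria slowly aggregating or coating the windows, reducing contrast until your fixed threshold misplaces the edge. Focus or lamp drift comes next.

Compare background brightness and edge width in early and late frames, then refit with an adjusted threshold or gradient edge detection. That may rescue your existing runs.

When the next drop deteriorates, refocus first. If it sharpens, lock the focus and warm up the instrument for an hour beforehand. Otherwise, look for coated windows, which need cleaning, or hazy liquid. Water dissolves appreciably in butyl acetate and may destabilize the ceria, in which case presaturating could worsen the haze. Stand dispersions in dry and water-saturated solvent for three hours. If only the wet one clouds, start with dry solvent and use the frames before haze appears. If both stay clear, mutually saturate the liquids before adding particles. Either way, cover the cuvette and hold the temperature steady.

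If haze persists, shorten the optical path or use less ceria.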